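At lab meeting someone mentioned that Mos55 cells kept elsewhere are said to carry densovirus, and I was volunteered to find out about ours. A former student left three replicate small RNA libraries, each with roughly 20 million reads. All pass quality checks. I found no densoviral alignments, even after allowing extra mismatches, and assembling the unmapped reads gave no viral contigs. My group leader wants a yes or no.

I cannot give either yet. All my searches depend on the cells making small RNAs from the virus, and an infected stock may make essentially none, whatever other stocks of the line do. Three replicates would then be blank for the same reason. I have no good estimate of how common this is, but the report about the line gives me cause to go to the bench.

The deciding experiment is RT-PCR on our current culture. I need random-primed cDNA from total RNA, two densovirus primer pairs, and a ribosomal protein gene to show that the sample amplifies. I also need a positive template, a blank, and tubes without reverse transcriptase. Because viral DNA can contaminate RNA, I will compare untreated material with DNase and RNase digests. Transcripts give a reverse-transcriptase-dependent product after DNase, while DNA still amplifies after RNase.

If both primer pairs confirm the virus, my answer is "infected, with no viral small RNAs detected." If neither amplifies and the controls work, it is "virus not detected." Until then I will report the status as undetermined.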